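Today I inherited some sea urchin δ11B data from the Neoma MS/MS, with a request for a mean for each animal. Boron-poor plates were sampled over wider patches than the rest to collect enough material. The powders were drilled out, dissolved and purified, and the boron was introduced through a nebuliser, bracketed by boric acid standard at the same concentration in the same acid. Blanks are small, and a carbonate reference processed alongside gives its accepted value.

These ratios come from purified solutions, so the width of a sampled patch has no bearing on the aerosol reaching the plasma. I would worry about width if a nanosecond laser had fed this instrument directly, because ablating carbonate with a broader beam than the bracketing glass can lift δ11B. Nothing was ablated here, and the blanks and reference are satisfactory. I will subtract blanks, normalise each ratio to the mean of its neighbouring standards, and report each animal's average with its uncertainty, just as I normally would.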